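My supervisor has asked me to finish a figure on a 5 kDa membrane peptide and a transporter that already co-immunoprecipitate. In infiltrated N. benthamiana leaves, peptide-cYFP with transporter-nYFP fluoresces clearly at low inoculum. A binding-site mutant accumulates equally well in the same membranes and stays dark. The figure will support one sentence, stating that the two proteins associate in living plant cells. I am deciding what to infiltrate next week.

I should repeat the existing pairing with its mutant control and finish the figure. Crossing reciprocal pairings with organelle markers, moving tags and varying expression matter when the claim concerns where a complex sits, because a fragment can redirect a tiny protein or hide one of its destinations. Our sentence claims only association, and an unseen compartment would not change that. I will compare fluorescence with the control at identical settings in independent infiltrations, then present the result beside the co-immunoprecipitation.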